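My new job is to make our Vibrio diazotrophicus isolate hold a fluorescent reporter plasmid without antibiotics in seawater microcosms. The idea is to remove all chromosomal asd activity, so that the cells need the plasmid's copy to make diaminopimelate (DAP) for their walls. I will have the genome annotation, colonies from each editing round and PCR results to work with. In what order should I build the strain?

Most people would delete on DAP plates and add the plasmid afterwards, as in E. coli. But in the related V. natriegens, removing the last asd yields no mutants despite added DAP. The evidence is thin, from one strain, and the cause is unknown, so I need to test my own species.

First I'll work out which deletion removes the last active Asd. I'll attempt it side by side in cells carrying plasmid-borne asd and in empty-vector cells fed DAP, lysine, threonine and methionine. The plasmid copy must lack the homology arms and any guide target. I'll confirm chromosomal deletions by PCR, and if I use a DAP-requiring conjugation donor, I'll select against it, since it can grow on those plates too.

If the fed cells give DAP-dependent mutants, feeding is usable. If only the complemented cells give mutants, I'll keep those. If neither does, I'll check the editing and asd expression.

Complementing first is unproven here, but it is standard for essential genes, so I'll start by building that plasmid.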